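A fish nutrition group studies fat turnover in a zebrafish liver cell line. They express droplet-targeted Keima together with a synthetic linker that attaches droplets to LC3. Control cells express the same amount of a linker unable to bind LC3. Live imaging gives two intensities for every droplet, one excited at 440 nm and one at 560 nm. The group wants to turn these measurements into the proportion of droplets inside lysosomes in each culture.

First measure how often Keima detects droplets known to be inside lysosomes, separately in each culture. Identify these as neutral-lipid-stained objects surrounded by tagged LAMP1 in three dimensions, using spectrally separate channels.

The reason lies in how the signal arises. With a pKa near 6.5, Keima's acidic fraction is approximately 1/(1 + 10^(pH − 6.5)). That gives 99% at pH 4.5, 76% at pH 6 and 50% at pH 6.5. Forcing lipid into lysosomes can raise their pH, so detection may be worst where delivery is greatest. A good response at pH 4.5 tests only the easy end of this curve.

To define detection, segment on the summed Keima channels, subtract background and calculate R = I560/I440. Call a droplet positive above the 99th percentile of R in neutralized cells. Keep this cutoff fixed and plot the full distributions.

Now let f be the fraction inside lysosomes. Enclosed droplets score positive with probability s, and free droplets with probability b. The overall positive fraction is therefore

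p = sf + b(1 − f),

which rearranges to

f = (p − b)/(s − b).

Reporting p as delivery assumes s = 1 and b = 0. Insert each culture's measured values instead. As s approaches b, the denominator vanishes and direct enclosure counts become the better estimate. To see whether acidity explains a low s, read enclosed droplets against a clamp series from pH 4.5 to 7.5.

Finally, f includes only droplets still present. Test for lysosomal exocytosis by staining surface LAMP1 on unpermeabilized cells and assaying triglyceride in cells and serum-free medium after about six hours. Secretion by this route should disappear without TRPML1 or SYT7. If export occurs, f understates cumulative delivery.

The supporting evidence comes mostly from synthetic tethers and uncalibrated dyes, so validate this in fish cells. Uniformly high s justifies simple thresholding.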